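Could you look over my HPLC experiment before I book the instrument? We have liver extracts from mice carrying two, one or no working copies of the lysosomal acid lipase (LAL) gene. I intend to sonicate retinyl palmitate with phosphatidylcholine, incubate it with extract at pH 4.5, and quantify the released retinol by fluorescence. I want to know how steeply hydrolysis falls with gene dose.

Change the emulsion first. LAL needs negatively charged phospholipids for full activity, while other liver acid lipases do not. On phosphatidylcholine alone, even null extracts may match wild type, flattening your curve however precise the HPLC is.

Sonicate the retinyl palmitate with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. Evidence for complete masking is limited, so try both emulsions on the same two-copy and null extracts. The charged mixture should separate them further. Use it for the series, and keep plain phosphatidylcholine for questions about the other lipases.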